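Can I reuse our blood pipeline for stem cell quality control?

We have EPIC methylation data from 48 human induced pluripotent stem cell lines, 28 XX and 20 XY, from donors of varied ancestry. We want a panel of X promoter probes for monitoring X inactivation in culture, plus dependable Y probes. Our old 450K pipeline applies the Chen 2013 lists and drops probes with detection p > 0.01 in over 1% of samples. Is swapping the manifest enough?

A panel built that way would be labelled variant-filtered while retaining X probes that respond to donor genotype, which you could mistake for altered inactivation. Chen's polymorphic list flags nothing on X or Y, although its cross-reactive companion covers both. Neither assesses probes new to EPIC.

1. Intersect every candidate list with your EPIC manifest and count unique probes by chromosome. This matters most, because a convincing array-wide removal rate says nothing about X. No X entries means no X coverage. A handful of Y entries, or none, may be accurate.

2. Pick a recent EPIC variant annotation that passes this check, ideally one considering the last five probe bases and the extension site. At minor allele frequencies above 1%, the 450K benchmark is roughly 150–180 X probes, or 1–2%. EPIC numbers will differ, so recount. Lists also define polymorphism differently, and their totals do not establish how many probes are truly affected. For donors from underrepresented populations, inspect fluorescence intensities for genetic artifacts too.

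3. Count and apply an EPIC cross-reactive list separately. For orientation, 450K lists flag around 800–1,300 X and 115–175 Y probes.

4. Evaluate Y detection and variability in your 20 XY lines only. XX lines measure background there, so your pooled rule would discard most Y probes. Bead counts and X detection can be assessed across all lines.

5. Since you are inferring inactivation from promoters, consider dropping repetitive elements and cancer-testis gene promoters. The latter are typically methylated regardless of inactivation. Check alignment specificity for any hits in retained repeats or the X-transposed region.

6. Tabulate losses by chromosome after each step, and investigate unexpected zeros or near-total losses. Record reference versions, frequency thresholds and actual removals with the panel. If any earlier results relied on the old pipeline, describe their X probes as unfiltered for polymorphisms.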